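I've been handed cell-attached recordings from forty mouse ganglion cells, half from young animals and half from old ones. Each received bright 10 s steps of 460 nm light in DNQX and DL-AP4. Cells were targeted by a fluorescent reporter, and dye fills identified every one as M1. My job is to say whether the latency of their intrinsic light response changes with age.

A rushed answer could mistake leftover rod or cone drive for a fast intrinsic response, so I'll first confirm that the brisk synaptic flash responses disappeared in the drugs.

Could blockade also have hidden the cells I care about? That happens when spiking under blockade is used to find ipRGCs of every type. Weakly expressing cells probably need synaptic drive to show their melanopsin input, and about two thirds of candidates can be lost. For that job I'd add a drug-free, cone-matched, rod-saturating spectral comparison and accept either test, checking it in knockouts because labs disagree about how well it works.

But these cells are all anatomically identified M1s, selected without reference to their responses. M1 currents are generally strong enough to drive spikes alone, and the isolated response is exactly what I'm measuring. A second classifier has nothing to add.

I'll go ahead normally. I'll measure the time from light onset to a rise above baseline firing, summarize each cell, report any nonresponders, and compare ages with animal as a random effect.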